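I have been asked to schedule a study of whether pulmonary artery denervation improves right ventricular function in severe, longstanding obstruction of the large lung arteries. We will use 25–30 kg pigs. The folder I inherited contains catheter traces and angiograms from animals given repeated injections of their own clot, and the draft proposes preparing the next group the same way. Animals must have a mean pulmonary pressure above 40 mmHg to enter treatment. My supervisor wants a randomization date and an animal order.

Both depend on having pigs that qualify. Clot dissolves, so I would probably reach randomization with pressures too low. Beads lodge too far out, and adding short silk gives only mild disease.

I need long silk, which forms durable proximal plugs by itself. At each session I will flush 15–30 size 0 strands, each 15 cm long, individually with saline through a pulmonary artery sheath. I will treat left, right and left at weekly intervals, injecting beyond the right cranial branch.

I will stop once mean pulmonary pressure passes 40, 45 and 50 mmHg in the respective sessions. Falling output, mean systemic pressure under 60 mmHg or complete occlusion ends a session earlier.

That puts eligibility testing six weeks after the first session, when I expect about 50 mmHg. I will confirm central plugs angiographically before randomizing.

The evidence is thin, so I will pilot this before fixing the order, and allow for deaths from acute right ventricular failure. Our endpoint must concern a compensated ventricle, since overt failure is not expected at that stage.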